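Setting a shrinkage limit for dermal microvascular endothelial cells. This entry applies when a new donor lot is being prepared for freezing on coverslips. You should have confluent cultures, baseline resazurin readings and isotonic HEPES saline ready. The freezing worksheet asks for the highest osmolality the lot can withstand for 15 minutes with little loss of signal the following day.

1. Challenge sister cultures with sucrose and NaCl at matching osmolalities. Sugar alone may understate tolerance, because it can damage attached endothelium more than nominally equal salt.
2. Verify the solutions by osmometry, since mismatches can mimic solute effects.
3. Plot both next-day recoveries, normalized to baseline and washed isotonic controls. Labs disagree about the gap, so check it for this lot.
4. Record an osmolality below where the more damaging solute begins reducing recovery, because the gentler one cannot vouch for both.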